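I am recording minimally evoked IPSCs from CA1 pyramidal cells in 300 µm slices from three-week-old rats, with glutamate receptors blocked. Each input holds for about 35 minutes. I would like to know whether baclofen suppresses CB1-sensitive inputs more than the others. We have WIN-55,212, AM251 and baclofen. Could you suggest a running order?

Give WIN first, but briefly. Ten-minute applications wash out poorly, and AM251 leaves receptors occupied, whereas classification needs only partial suppression.

Perfuse submerged slices at 10-12 ml/min and 32 °C. After a 5-minute baseline, apply 1 µM WIN for 2 minutes, without awaiting a plateau. Average the sweeps, including failures; sensitive inputs drop by roughly 40%. Wash without antagonist for about 5 minutes. Add 10 µM baclofen once amplitude is stably back at baseline; otherwise, wash longer or discard. Evidence for recovery is limited, so confirm it in every recording.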